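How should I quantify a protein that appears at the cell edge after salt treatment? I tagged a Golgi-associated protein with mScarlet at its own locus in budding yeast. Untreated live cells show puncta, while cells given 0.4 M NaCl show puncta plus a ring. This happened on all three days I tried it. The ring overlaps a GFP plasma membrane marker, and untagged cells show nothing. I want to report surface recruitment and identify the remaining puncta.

Your data support surface recruitment, and ordinary quantification will do. A ring like this is particularly suspect when the protein carries mTagBFP2, because many yeast fusions with that tag show spurious plasma membrane signal in some experiments and none in others. Those rings must be reproduced with another fluorescent protein. Yours comes from mScarlet, so that concern gives you no reason to rebuild the strain.

1. Use images taken with matching settings, and apply the same background subtraction to both conditions. Check singly labeled cells to make sure the green marker does not bleed into the red channel.
2. Decide what counts as a ring, such as a red intensity peak that coincides with the membrane marker in a central section. Hide the sample names before scoring.
3. Divide ringed cells by all cells scored, separately for each condition and day. Plot the three pairs of values, treating days as your replicates.
4. To identify the puncta, image your fusion with a green marker for the expected Golgi compartment, and separately with markers for other punctate organelles. Collect z-stacks of about 30 cells in each of three replicates.
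5. Call two puncta colocalized if they lie in the same z-section and overlap by more than half their area. Divide colocalized puncta by total puncta in each channel. If brightness differs, use the channel with fewer puncta.
6. Look for more than 44% overlap with the expected compartment and less than about 5% with the others. Count late Golgi and early endosomes as one compartment, and do not expect perfect overlap even for a correct match.

If the counts bear out what you saw, report that salt increases the fusion's plasma membrane localization. Name the tag in your description, since any fusion can behave differently from the native protein.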